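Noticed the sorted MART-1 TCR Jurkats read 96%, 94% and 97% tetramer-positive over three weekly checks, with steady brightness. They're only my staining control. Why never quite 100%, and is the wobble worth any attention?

No, the wobble needs no attention. Readings of 94 to 97% with steady brightness and no downward trend are what a good, stable control line looks like, and gate placement and ordinary staining variation easily account for three points.

The missing few percent usually come from a mixture of things:

- Sorts are never perfectly pure, so a few negative cells come along and keep growing.
- Some Jurkats have low surface TCR and CD3 at any given time, or have silenced the vector, and fall below the gate.
- Dying cells and debris can slip into the analysis and stain poorly, especially from a dense culture.

Carry on using them as they are. Keep them at roughly 0.2 to 1 million per mL, include a viability dye, and use the same tetramer amount and instrument settings each time. If you haven't already, freeze several vials now while they are close to the sort, and go back to one every two or three months.

I'd only act if the percentage fell over several checks to below about 85 to 90%, or a distinct negative population kept growing, in which case thawing a vial is easier than sorting again. If the whole peak suddenly dims, check the tetramer and cytometer first, since that is just what this control is there to catch.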